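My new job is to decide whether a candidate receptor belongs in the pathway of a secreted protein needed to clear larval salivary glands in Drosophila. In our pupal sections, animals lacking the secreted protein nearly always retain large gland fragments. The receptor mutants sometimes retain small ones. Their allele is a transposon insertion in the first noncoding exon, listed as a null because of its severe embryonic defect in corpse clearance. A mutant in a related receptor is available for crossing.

Before I cross anything, what do I know about this insertion in pupae? It leaves the reading frame whole, and its reputation comes from embryos. An amount of receptor that fails an embryo might be nearly enough for a gland. The mild defect therefore cannot yet justify rejecting the candidate or invoking its relative.

I will start with a blot of glands collected just before they break down, with wild type alongside and a confirmed null if I can find one. I must look up the epitope, since a C-terminal antibody would miss N-terminal fragments. Measuring mRNA will not answer this.

If doubt remains, my effort goes into removing the coding region and confirming protein loss. A quick frameshift could spare a shorter isoform.

Next I will section that null, the insertion, the partner's null and wild type in one batch, scoring both the frequency and the size of remnants. I will confirm with a fluorescent gland marker and test the null over a deficiency.

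Equal defects would support one pathway, without proving binding or excluding a co-receptor. If a gap persists, I will cross the related mutant to the verified null.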